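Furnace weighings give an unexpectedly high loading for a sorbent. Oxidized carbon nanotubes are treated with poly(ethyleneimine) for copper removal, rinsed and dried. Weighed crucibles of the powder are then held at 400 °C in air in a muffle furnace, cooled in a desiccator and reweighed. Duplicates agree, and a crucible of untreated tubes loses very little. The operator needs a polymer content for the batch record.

The missing mass may include nanotube carbon. Tubes bearing a polyamine can apparently burn where untreated ones survive, so the control crucible undercorrects and the loading may be overstated severalfold.

To fix this, measure nitrogen by CHN analysis in washed, dry, unheated sorbent, in untreated tubes and in the polymer used. Record polymer wt% = 100 × (N_sorbent − N_tubes)/(N_polymer − N_tubes).

This explanation rests on limited thermogravimetric evidence, but a corrected furnace loss well above the nitrogen result supports it. Until nitrogen values arrive, enter only the mass loss and leave the composition undetermined.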